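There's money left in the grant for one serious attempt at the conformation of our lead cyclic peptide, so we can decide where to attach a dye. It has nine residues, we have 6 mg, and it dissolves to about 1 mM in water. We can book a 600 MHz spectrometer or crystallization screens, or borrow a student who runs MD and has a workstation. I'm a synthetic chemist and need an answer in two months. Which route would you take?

I'd book the 600 MHz spectrometer. You need to know which side chains are exposed in water, and NMR can usually show that within two months while leaving the sample recoverable. Crystallization may yield nothing, and MD alone is too uncertain for cyclic peptides.

Assuming a mass near 1,000, a 1 mM sample takes only about 0.6 mg. Work just below the solubility limit in 90:10 H2O/D2O, at pH 4 to 5 if tolerated, to slow amide exchange. Start with a proton spectrum. Sharp, dispersed amide signals are encouraging, while a second set suggests slowly exchanging conformers. Check a diluted sample for aggregation and another at assay pH.

Then allow three or four days, preferably on a cryoprobe, for TOCSY (about 80 ms mixing), ROESY (200 to 300 ms), COSY and carbon HSQC. Ask specifically for ROESY, because ordinary NOEs can be near zero at this size. Add amide couplings and temperature coefficients for backbone angles and likely hydrogen bonds.

Line up a spectroscopist now, since assignment may take two weeks. Borrow the student for the following two to calculate an ensemble from the restraints. If the peptide proves flexible, choose a position that stays exposed across the conformers. If signals are too weak, a more concentrated DMSO sample is a fallback, though the shape may change. I'd favour crystallization only if you have a target protein that crystallizes readily, because the complex would show directly where a dye fits.

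An exposed residue in the free peptide may still be the one that binds, so use any activity data from analogues to narrow the choice. Keep the last three weeks for labelling two positions through a short PEG spacer and assaying both. Avoid replacing glycine, proline, or D or N-methyl residues, which often set the turns.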